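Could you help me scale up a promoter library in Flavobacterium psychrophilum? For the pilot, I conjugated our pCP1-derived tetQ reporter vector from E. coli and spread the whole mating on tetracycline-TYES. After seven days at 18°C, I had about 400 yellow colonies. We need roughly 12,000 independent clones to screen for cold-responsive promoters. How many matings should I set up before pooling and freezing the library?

Ordinarily you would divide 12,000 by 400 and run thirty matings, but your pilot may contain no clones. Tetracycline-TYES can let hundreds of plasmid-free recipients form colonies by days 6–7.

Replace the tetQ coding sequence with aac(6′)-aph(2″), keeping its expression signals, and repeat the pilot on 10 µg/mL gentamicin beside a matched mating with a plasmid-free donor. Expect transconjugants in 3–5 days. Pick while that control is blank, restreak, and confirm by plasmid extraction. Then divide 12,000 by the confirmed yield per mating.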